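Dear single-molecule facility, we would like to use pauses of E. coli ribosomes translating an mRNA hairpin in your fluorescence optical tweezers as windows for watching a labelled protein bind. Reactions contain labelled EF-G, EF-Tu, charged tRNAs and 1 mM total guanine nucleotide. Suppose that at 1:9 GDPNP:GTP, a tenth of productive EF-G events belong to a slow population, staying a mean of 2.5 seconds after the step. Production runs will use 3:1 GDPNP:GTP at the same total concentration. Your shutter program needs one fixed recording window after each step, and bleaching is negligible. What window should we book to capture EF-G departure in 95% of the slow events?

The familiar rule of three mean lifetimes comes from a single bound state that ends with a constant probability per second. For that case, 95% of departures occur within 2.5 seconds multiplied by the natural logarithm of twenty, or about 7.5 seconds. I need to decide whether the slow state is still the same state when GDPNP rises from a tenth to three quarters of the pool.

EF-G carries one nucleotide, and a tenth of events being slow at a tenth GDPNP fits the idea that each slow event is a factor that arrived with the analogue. So far I have assumed that the factor keeps that nucleotide until it leaves. But how does a slow event end, if GDPNP cannot be hydrolysed? EF-G might simply fall off, or it might release the analogue while still bound and pick up GTP. On the second route, every recapture of GDPNP restarts the wait. With equal capture rates, the chance of drawing GTP falls from 0.90 to 0.25, stretching the mean to 9 seconds and the window to 27.

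One mixture cannot distinguish those routes, and equal capture is only a guess. What settles the booking is empirical and could not be calculated from these numbers: slow EF-G dwells do tend to lengthen with the ratio, as exchange would predict, reaching very roughly 15 to 20 seconds at 3:1. Three such lifetimes come to 45 to 60 seconds, and negligible bleaching makes that affordable.

Book about 55 seconds after each step, since a window based on the 1:9 lifetime risks missing most slow departures. The longer mean is approximate, so check in the first run that only about one slow event in twenty outlasts the window.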